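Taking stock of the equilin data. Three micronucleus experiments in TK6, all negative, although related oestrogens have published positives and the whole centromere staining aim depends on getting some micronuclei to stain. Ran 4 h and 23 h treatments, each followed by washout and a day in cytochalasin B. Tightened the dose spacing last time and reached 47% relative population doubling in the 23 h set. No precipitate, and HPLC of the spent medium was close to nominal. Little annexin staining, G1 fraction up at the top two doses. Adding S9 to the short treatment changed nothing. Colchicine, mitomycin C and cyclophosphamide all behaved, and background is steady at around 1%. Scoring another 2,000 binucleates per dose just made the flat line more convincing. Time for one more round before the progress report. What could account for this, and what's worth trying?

My best bet is that 23 h of exposure is too short. Oestradiol can need about 48 h to produce micronuclei in TK6, even at cytotoxic doses, and recovery is no substitute. Equilin may behave likewise, though that's unproven. Cells held in G1 may need longer to reach mitosis with the compound present. Arrest fits reduced growth with little apoptosis, and more scoring wouldn't help. Washout could also let a reversible spindle effect recover. Otherwise, equilin may need metabolism that S9 supplies poorly, particularly CYP1B1-type 4-hydroxylation, or it may simply be negative here.

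For the last round, I'll run the current schedule alongside 48 h without S9, followed by washout and about 23 h in cytochalasin B. I'll use four or five doses spanning the onset of the G1 rise, up to about 50% relative population doubling in parallel cultures without cytochalasin B. Each arm gets time-matched controls, with cultures kept below a million cells per mL. Colchicine stays in, and I'll add oestradiol at about 40 to 75 µM as the reference oestrogen.

If capacity allows, I'll add a p53-deficient partner such as NH32 (or WTK1 or V79) to test arrest, and 28 to 30 h of equilin with cytochalasin B throughout to test washout. I'll take p21, EdU and phospho-histone H3 samples to distinguish G1 arrest from mitotic delay. If obtainable, 4-hydroxyequilenin would test the metabolite route directly.

Before that, I'll score mononucleates on the existing slides, since cells that slipped mitosis would have been excluded. I'll also bank spare slides from every arm for centromere staining. A dose-related increase only at 48 h counts, though it will need repeating. If equilin stays flat at 48 h too while oestradiol responds, I'll report a supported negative and move the centromere aim to that compound.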